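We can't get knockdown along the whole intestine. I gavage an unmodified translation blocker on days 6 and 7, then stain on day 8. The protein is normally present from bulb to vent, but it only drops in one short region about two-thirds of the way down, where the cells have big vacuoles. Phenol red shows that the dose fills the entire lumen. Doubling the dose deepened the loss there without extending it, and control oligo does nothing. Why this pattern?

You are almost certainly seeing uptake by lysosome-rich enterocytes (LREs), the vacuolated cells of the posterior mid-intestine. They endocytose luminal macromolecules avidly, and a little oligo presumably escapes into the cytosol. Other enterocytes take up very little unmodified morpholino, so a higher dose deepens the loss without widening it. Phenol red only shows that the lumen filled.

To confirm, gavage a fluorescently tagged morpholino with a dextran in another colour and image a few hours later. Both should collect in the region that loses staining.

For wider coverage, I would try these in order:

- Gavage the same sequence as a Vivo-Morpholino, which carries its own delivery group. Pilot a few concentrations, perhaps 10 to 100 µM in your usual volume, with a matched Vivo control, and check survival and epithelial integrity.
- Try Vivo-Morpholino in the water at low micromolar concentrations if repeated gavage is damaging, accepting that skin and gills are also exposed.
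- Use F0 CRISPR or a stable mutant if you need dependable loss from bulb to vent, or intestine-specific Cas9 if the gene is needed elsewhere. Morpholino injected at the one-cell stage will largely have worn off by day 8.

Stain some larvae on day 9 too, since existing protein has to turn over, and score each region separately, using the LREs as your positive control.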